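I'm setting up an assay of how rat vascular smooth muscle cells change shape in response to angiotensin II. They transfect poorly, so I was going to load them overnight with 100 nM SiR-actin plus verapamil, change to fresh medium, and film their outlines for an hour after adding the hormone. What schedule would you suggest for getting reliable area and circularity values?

Replace the overnight loading with about two hours in 0.5–1 µM SiR-XActin at 37°C, without verapamil. Skip the wash and include probe in the hormone solution, because it washes out quickly.

SiR-actin stabilises filaments, so it could distort your cells before stimulation. In HeLa cells, your dose can cause blebs and aggregates within six hours, and verapamil can hasten blebbing. SiR-XActin binds much more weakly and perturbs less. Your cells may respond differently, so first compare stained and solvent-only cells in transmitted light over the full three hours.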